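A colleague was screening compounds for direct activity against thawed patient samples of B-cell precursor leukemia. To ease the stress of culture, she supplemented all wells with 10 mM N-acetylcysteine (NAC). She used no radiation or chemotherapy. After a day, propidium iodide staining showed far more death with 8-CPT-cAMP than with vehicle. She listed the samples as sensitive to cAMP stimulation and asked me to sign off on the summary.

The NAC in the medium means that she never tested 8-CPT-cAMP alone. These two compounds jointly trigger apoptosis in this leukemia, including primary samples, even when each is tolerated. Her vehicle wells show only that the cells can live with NAC.

Before I sign, she should split each sample into four cultures in NAC-free medium: vehicle, 100 μM 8-CPT-cAMP, 10 mM NAC and both. She should then repeat the stain at 24 hours. If excess death appears only with both, the summary must describe a drug interaction. Subtracting the NAC wells from her existing numbers cannot recover the analog's own effect.

If she wants an antioxidant present, 100 μM ascorbate is the better starting choice, checked in the same four-way layout. It removes reactive oxygen species without this killing, which is also why she should not conclude that the blasts need oxidants to survive.

The EPAC-selective analog 8-pCPT-2′-O-Me-cAMP would be a poor confirmation, because it too kills with NAC. EPAC and calcium are implicated, but a chemical contribution from these analogs has not been excluded.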